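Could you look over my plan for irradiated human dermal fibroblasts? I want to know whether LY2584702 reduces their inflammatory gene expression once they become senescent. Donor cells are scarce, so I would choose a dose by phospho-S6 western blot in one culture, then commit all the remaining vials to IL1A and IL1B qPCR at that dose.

A fading phospho-S6 band arises from reduced phosphorylation of one S6K substrate, and cytokines needn't follow. In RAS-induced senescent IMR90 cells, LY2584702 suppresses that band but reduces IL1A and IL1B mRNA only slightly, less than S6K knockdown does. Whether irradiated dermal cells behave likewise is an open question.

Use your first culture to compare vehicle, drug, scrambled siRNA and combined S6K1/2 siRNA, measuring phospho-S6 and both transcripts together. If the drug suppresses phospho-S6 but only knockdown clearly lowers cytokines, budget your vials for a small drug effect or switch to knockdown.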